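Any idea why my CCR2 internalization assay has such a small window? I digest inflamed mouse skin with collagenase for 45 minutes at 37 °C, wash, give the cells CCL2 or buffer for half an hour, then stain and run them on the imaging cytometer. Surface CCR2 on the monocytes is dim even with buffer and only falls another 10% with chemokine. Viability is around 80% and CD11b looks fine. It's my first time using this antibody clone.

Most likely, much of the surface CCR2 is gone before you add chemokine. Monocytes in inflamed skin have already met CCL2, and a warm digest adds further ligand exposure and possibly proteolysis.

The quickest test uses bone marrow cells, gated on Ly6C-high monocytes. Compare cells kept on ice, warmed without enzyme, digested alone, and digested with inflamed skin (prelabel these to identify them). Then challenge each with buffer or 100 nM CCL2 for 30 minutes at 37 °C.

- If staining falls mainly with skin present, endogenous ligand is probably responsible. Wash well and rest cells at low density for one to two hours at 37 °C before stimulation, though recovery may be partial. If that isn't enough, a reversible CCR2 antagonist during the digest and rest, washed out just before CCL2, might limit further loss. Check on marrow that it helps and that carryover doesn't block staining or the response.
- If enzyme alone lowers it, the epitope is being damaged, which normal CD11b doesn't exclude. Try 20 to 30 minutes with a purified, low-protease collagenase.
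- If untouched marrow is dim, titrate the antibody or try another clone in PE or APC.
- If marrow is bright but doesn't respond, replace the CCL2.

Stop the assay with ice-cold buffer and stain cold to prevent recycling. Include a fluorescence-minus-one control, or ideally knockout cells, because skin autofluorescence can make a substantial loss look like 10%. If skin cells never recover, use blood monocytes from the same mice for internalization and report skin surface CCR2 separately.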